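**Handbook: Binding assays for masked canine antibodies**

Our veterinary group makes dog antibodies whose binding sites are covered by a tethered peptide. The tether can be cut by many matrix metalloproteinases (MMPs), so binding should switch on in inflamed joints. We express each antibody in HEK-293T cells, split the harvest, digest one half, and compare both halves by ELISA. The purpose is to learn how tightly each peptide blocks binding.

1. **Use a knockout host for complete masking.** HEK-293T expresses MMP-2, -11, -15, -16 and -17 and can unmask nearly all the product. Marimastat leaves residual activity. Delete all five genes by electroporating Cas9 with three guides each, sorting single cells, and sequencing every locus.
2. **Compare unmasked antibody yield with parental cells,** because clones vary.
3. **Include a length-matched 3C protease tether,** since these cells lack 3C. Undigested binding confined to the MMP version suggests host cleavage. Binding by both calls for a better mask.
4. **Keep batches comparable.** Transfect at about 70% confluence, switch to Opti-MEM at 24 hours, and harvest at 48 hours.
5. **Quantify leak** from expression-normalized signals as (undigested − mock)/(unmasked − mock). It should match the 3C control, and digestion should restore roughly unmasked binding.
6. **Blot each new antibody with its mask tagged.** A lower, tagless band before digestion reveals premature cutting. Evidence for this approach is narrow and other labs report mixed results, so confirm it for your antibody.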